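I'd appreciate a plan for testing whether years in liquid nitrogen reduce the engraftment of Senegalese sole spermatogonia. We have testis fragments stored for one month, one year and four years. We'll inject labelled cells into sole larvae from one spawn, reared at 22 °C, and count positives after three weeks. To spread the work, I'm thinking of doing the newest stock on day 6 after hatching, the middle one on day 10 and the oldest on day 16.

Inject all three stocks on the same day, as the larvae enter metamorphosis, at about day 10 and 5.2 mm. Roughly a quarter of hosts injected then carry label three weeks later, whereas day 6 or 16 gives less than half that. Your schedule would therefore flatter the one-year stock and could make the oldest look damaged even if storage did nothing.

Assign siblings randomly to stocks, allowing five larvae per positive wanted, and compare labelled larvae divided by larvae injected. If one day is too crowded, use further spawns, testing every stock at onset in each.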